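The fully labelled control in hydrogen exchange mass spectrometry is meant to show the most deuterium that each part of a protein can retain. Making it takes hours in heavy water and denaturant. A protease can cut itself meanwhile, possibly because still-active molecules attack unfolded ones, and some expected peptides disappear.

Separating a protein's single and paired forms is meant to supply one species for crystallisation. Yet refrigerated fractions can slowly become mixtures again and cease to give crystals. The mechanisms differ, but both samples keep changing after a step that seemed final.

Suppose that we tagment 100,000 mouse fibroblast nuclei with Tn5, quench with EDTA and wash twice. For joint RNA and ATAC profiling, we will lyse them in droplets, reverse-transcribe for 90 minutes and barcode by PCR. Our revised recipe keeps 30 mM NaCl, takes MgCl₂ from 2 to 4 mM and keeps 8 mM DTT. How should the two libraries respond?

The quench and washes also seem final, and are also followed by a long incubation in which anything left active can alter the sample. Like the protease, some Tn5 probably outlasts its inactivation, and extra magnesium would help it cut newly exposed DNA. Residual adapters may add products by priming. More reads would then fall outside true accessible sites, making weak peaks harder to detect.

For this assay, expect more RNA but a smaller ATAC fraction of reads in peaks, with the size of the drop depending on the system. To keep the gain, include 1 µM decoy DNA that cannot be amplified and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Add both before encapsulation, calculating for the final droplet volume, and verify at matched depth that the peak fraction comes back close to the old recipe's.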